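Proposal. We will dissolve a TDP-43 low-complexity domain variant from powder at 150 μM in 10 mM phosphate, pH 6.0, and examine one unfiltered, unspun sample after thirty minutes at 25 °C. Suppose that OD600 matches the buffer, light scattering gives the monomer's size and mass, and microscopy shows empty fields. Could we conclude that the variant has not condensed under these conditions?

Review. A negative result at one high loading invites caution, because substances that cluster can lose their signal when crowded. A folded protein, for example, can clump until its core disappears from a magnetic resonance spectrum. The ordinary TDP-43 domain can likewise look fairly clear far above saturation, apparently stalled as tiny droplets.

That explanation requires assemblies, however. Even very small droplets scatter far more strongly than single chains, and your sample would be monomeric with nothing removed beforehand. There would be no hidden population for dilution to enlarge. Draw the usual conclusion, and report no condensation at 150 μM for that buffer, temperature and time.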